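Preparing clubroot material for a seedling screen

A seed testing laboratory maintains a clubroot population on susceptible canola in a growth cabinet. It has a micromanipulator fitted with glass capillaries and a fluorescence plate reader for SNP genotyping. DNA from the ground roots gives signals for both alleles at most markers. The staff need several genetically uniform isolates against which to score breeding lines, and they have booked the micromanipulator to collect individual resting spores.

Such double signals arise because grinding pools spores from many host cells, which can hold different genotypes. Within each cell, one genotype probably dominates. The capillary is therefore better used to collect whole cells. Lone spores usually fail to infect, whereas the thousands in one cell usually succeed and give a nearly pure isolate.

Chop fresh, mature, undecayed galls and shake them gently in protoplast buffer with 1% cellulase and 0.5% pectolyase for 90 minutes, in darkness at room temperature. Collect spore-filled cells that neither leak nor show internal boundaries. Rinse each through water drops until no free spores remain. Vortex it gently with small beads in 100 µL of water for about 12 minutes, inoculate three six-day-old susceptible seedlings in one pot, and harvest after five weeks.

The supporting evidence comes from one laboratory, and occasional isolates stay mixed. Screen each with the markers that gave double signals, then sequence parent and isolates to at least 40×. Accept isolates with mixed calls at about 1% of SNPs or less.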